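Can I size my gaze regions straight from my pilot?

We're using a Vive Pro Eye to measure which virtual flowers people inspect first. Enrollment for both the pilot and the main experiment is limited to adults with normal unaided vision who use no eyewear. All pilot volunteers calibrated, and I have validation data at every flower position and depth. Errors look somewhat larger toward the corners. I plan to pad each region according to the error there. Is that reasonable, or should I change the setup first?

**Best answer:** The tracker can only estimate gaze when its infrared light reaches the eye and its cameras get a clear image. On this model, glasses can interrupt that by nudging the rubber flaps over the illuminators. Your volunteers use no eyewear, so that cause is absent, and you have no failed calibrations to explain. Your pilot also matches the population you will recruit. Go ahead with your plan.

For each validation target, skip the opening half second and use the second after it. Compute the angle between measured gaze and the line from eye to target. Its average is your accuracy, and its standard deviation is your precision. Examine the two eyes individually, and watch for runs of identical values, which can mark lost tracking.

Then make each region large enough to cover the offset and spread at that location. Somewhat worse corners are normal for this headset, so give those flowers more room, and move them apart if their regions overlap. Keep validating in the main experiment, and refit anyone whose errors would confuse neighboring flowers.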